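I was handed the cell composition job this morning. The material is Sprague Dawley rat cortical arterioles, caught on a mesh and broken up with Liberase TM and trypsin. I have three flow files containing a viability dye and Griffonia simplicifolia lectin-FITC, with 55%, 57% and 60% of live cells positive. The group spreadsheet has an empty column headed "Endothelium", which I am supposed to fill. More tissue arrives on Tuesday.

I can't fill that column from these files. My instinct from mouse brain is to equate lectin with endothelium, but in this rat digest the bright cells are probably smooth muscle, with the endothelium sitting among the negatives. Copying the numbers across could inflate the answer about twofold or more. They go under "Lectin-positive cells, presumptive vascular smooth muscle (%)" for now.

Support for that reading is thin and other groups' experience is mixed, so Tuesday has to test it.

1. I'll strip the meninges, remove myelin and pass gently digested cortex through a 10 µm mesh. I'll dissociate the retained arterioles on their own, since the filtrate carries capillary pericytes and parenchymal cells.
2. I'll stain a pilot with both lectin-FITC and anti-CD31-PE. This is the deciding tube. I expect two single-positive groups. If lots of cells take both labels, I can't call muscle from lectin alone.
3. I'll put anti-CD11b in its own channel so that microglia and perivascular macrophages stay out of both counts.
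4. My muscle percentage will be 100 × lectin-positive, CD31-negative, CD11b-negative cells ÷ all live single cells. The endothelial column gets CD31-positive, CD11b-negative cells over the same denominator.
5. In another aliquot, I'll label both CD31 and CD11b with PE antibodies, remove those cells with anti-PE magnetic beads and save them. Then I'll capture the lectin-positive cells with anti-FITC beads and check their purity.
6. I'll run quantitative RT-PCR on the captured cells against whole cortex and the saved PE fraction. I want Acta2 and Myh11 enriched, with endothelial, myeloid, glial and neuronal markers depleted, before I delete "presumptive".

Even then, I won't know whether species, digestion or reagent causes the pattern. I'll repeat the co-stain for any new lectin, enzymes or disease model, and assume nothing about sections, pericytes, other organs or other species.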